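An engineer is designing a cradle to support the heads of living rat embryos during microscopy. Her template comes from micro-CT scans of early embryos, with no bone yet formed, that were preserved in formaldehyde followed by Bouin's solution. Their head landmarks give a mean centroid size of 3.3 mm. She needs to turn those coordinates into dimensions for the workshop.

Divide the template's dimensions by the fraction of length retained through processing, provisionally 0.735.

To see why, let each fresh landmark lie a distance d from the centroid, giving centroid size C = √(Σd²). If fixation multiplies every distance by r, the scanner records M = √(Σ(rd)²) = rC. Hence C = M/r, and no cube root arises. Averaging more heads leaves r untouched. Adding back the percentage lost gives rC(2 − r), which always falls short of C.

Bouin's can take roughly a quarter off the length of day 10.5 mouse heads, exceeding the familiar 10–20%. Borrowing that factor gives 3.3/0.735, or about 4.5 mm.

Even for mice, evidence is sparse and laboratories disagree. Before machining, photograph rat embryos submerged in a constant pose, both fresh and processed, and calculate r as processed mean centroid size over fresh mean.

The derivation also assumes equal contraction in all directions, so compare superimposed landmarks too. Formaldehyde–glutaraldehyde mixtures keep r above about 0.9 in mice, yet heads can still deform during scanning in air, which no divisor reverses.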